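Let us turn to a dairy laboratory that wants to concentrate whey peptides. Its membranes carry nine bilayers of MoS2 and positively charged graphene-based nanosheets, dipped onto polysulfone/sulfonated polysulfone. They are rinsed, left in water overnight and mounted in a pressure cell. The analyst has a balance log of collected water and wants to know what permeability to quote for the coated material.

These readings arise from water crossing whatever remains on the support after soaking. Dividing volume by area, time and pressure therefore counts any bare patches too, and a never-dried coating can shed overnight. So prepare fresh membranes and dry them partially, for ten minutes at 60 °C, before they enter storage water. Stop before the support dehydrates, or its pores collapse. With nanosheets as the polycation, you keep around four fifths of the permeability. Our knowledge of the adhesion benefit is only visual, so soak heated and unheated samples and watch for peeling.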